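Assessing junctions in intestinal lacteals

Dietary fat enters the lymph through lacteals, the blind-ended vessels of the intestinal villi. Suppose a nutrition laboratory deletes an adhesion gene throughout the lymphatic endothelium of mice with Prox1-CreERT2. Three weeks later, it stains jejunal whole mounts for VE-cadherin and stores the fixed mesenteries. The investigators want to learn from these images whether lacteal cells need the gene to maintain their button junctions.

Examine the mesenteric collectors before assigning any lacteal defect to gene loss in the lacteal. Capillaries depend on the vessels that receive their lymph. In juvenile ear skin, severe collector disruption can disorder the buttons of genetically intact capillaries within two weeks, with no further insult. A deletion covering both segments cannot separate this route from a local requirement.

1. Use a reporter to map recombination in the gut and mesentery at your induction age.
2. Record for each segment whether it loses the gene and whether it empties into a damaged vessel. Take baseline values from the same intestinal region of tamoxifen-treated control littermates. Lacteals that escaped deletion in a mutant may still be abnormal.
3. Recognize segments by blind ends, valves and position, because LYVE1 can appear on mutant collectors.
4. Sort collector junctions into linear, thick or reticular, jagged, and discontinuous classes, and compare fractions per mouse. Lacteal buttons are normally discontinuous, so measure their length, spacing and orientation against control ranges.
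5. Repeat the deletion with a driver verified to damage collectors while sparing lacteals. If the lacteal defect persists, it can arise without local gene loss, although a local role remains possible. Establishing that role requires lacteal-restricted or sparse deletion with healthy collectors. If lacteals stay normal despite comparable collector damage, the indirect route is less likely.
6. Test an indirect explanation by confirming that the abnormal lacteals are unrecombined, that collectors deteriorate first, and that tracer drainage is impaired.

Lacteal damage after VE-cadherin loss has been attributed to collector failure, but the evidence on spared buttons consists of ear images, and impaired flow is an unmeasured cause. Establish the timing in the gut yourself, and do not presume an effect when collectors are only mildly altered.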